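A CD14 exclusion gate is meant to clear monocytes out of a T cell analysis. In human liver it also removes real CD8 T cells that bear CD14 and respond strongly. Their share varies between donors, so the gate distorts comparisons as well as totals.

A brightness threshold in LysM-EGFP mice is meant to divide neutrophils from dimmer monocytes. During established Listeria infection of the spleen, their fluorescence converges, and one gate holds both. Each rule has been carried beyond the conditions where it picked out a single kind of cell.

**Exercise**

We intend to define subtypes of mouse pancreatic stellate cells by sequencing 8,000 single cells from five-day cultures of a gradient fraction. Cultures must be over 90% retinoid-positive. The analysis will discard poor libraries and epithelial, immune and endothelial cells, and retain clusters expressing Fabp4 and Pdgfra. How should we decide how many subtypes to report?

**Solution**

Counting subtypes presumes that everything passing the filter belongs to one lineage. Retinoid, Fabp4 and Pdgfra are doing the work of CD14 or brightness, and they too cover a second population. Mesothelial cells from the organ's surface co-purify, survive these exclusions, and can approach a third or so of the culture, although the share is uncertain. The clearest "subtype" could thus be a different cell altogether.

Settle lineage before choosing a clustering resolution. Mark Msln-positive, Upk1b-positive, Dpt-negative clusters as mesothelial and remove them. Recluster the fibroblasts expressing Dpt and Ly6a, and report subtypes only among those. Cross-check the proportions by staining a day-five aliquot for mesothelial GPM6A and fibroblast SCA1. To spend fewer reads on mesothelium, sort retinoid-positive, F4/80-negative, SCA1-positive cells before loading.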